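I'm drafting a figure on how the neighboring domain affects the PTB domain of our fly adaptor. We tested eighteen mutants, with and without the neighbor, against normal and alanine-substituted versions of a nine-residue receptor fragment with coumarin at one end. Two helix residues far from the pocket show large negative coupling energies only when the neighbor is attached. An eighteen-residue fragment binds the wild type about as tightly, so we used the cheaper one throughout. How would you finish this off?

Drawing that pathway now could overstate the neighbor's role. Distant couplings can disappear on extending a peptide despite matching affinity, even if a second substitution site reproduces them.

Get the eighteen-residue fragment with and without your alanine substitution. Rerun complete cycles in both constructs for the two helix residues and a few uncoupled ones. For each length, subtract the coupling without the neighbor from that with it, propagating replicate errors. Draw the differences that stay above roughly 0.2–0.3 kcal/mol with both fragments. Present any that fade as belonging to the nine-residue coumarin complex.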